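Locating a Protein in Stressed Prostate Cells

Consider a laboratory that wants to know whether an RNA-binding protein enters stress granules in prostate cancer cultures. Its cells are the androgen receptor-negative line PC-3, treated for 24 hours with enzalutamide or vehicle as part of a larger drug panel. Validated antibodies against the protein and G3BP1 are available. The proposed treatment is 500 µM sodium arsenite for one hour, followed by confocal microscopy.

The conventional treatment is appropriate. A milder one becomes necessary when the aim is to detect the androgen receptor's contribution to assembly in receptor-positive cells. There, enzalutamide permits granules to form at about 20 µM arsenite, and doses above roughly 100 µM obscure the brief delay caused by receptor knockdown. PC-3 cells lack the receptor, so no such sensitization is expected and there is no receptor contribution to obscure. A mild dose would probably just leave too few granules to examine.

Apply 500 µM arsenite for the hour, retaining unstressed wells for both pretreatments. Fix and permeabilize the cells, then stain with both antibodies. Include single-stained samples to check for bleed-through, and collect optical sections at constant, nonsaturating settings. Outline the granules using the G3BP1 channel alone. For each cell, divide the candidate protein's background-corrected mean intensity inside those outlines by that in the surrounding cytoplasm. A ratio consistently above one across independent cultures supports recruitment to granules.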